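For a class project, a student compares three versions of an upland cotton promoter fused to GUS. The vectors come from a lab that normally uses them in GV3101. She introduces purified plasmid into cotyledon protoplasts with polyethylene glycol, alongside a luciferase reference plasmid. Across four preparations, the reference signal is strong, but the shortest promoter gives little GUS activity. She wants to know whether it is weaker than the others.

When Agrobacterium delivers a reporter, the strain affects both signal and wound response.

1. When does that mislead? In inoculated cotton cotyledons, GV3101 can hide weak promoters that LBA4404, roughly tenfold stronger, would reveal. LBA4404 and Silwet L-77 increase wound signaling, so stress studies favor EHA105 with 0.01% Tween 20.

2. Does it apply here? No, because she delivered purified DNA without bacteria.

3. How should she proceed? She should divide GUS by luciferase and compare constructs within preparations. Consistently lower ratios mean the shortest promoter is weaker in these protoplasts.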